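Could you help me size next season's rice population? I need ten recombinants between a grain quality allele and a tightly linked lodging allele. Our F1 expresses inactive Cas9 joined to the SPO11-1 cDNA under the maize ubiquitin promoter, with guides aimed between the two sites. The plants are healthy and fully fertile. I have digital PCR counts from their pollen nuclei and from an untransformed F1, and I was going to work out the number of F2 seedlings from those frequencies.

Budget for the unstimulated rate for now. In rice, a cDNA fusion can be in frame yet inactive, so expect little or no gain from yours. Your plants' fertility is uninformative because they have native SPO11-1.

1. Rebuild the fusion with the genomic gene, introns included. Transform callus from a spo11-1 heterozygote's seeds, and require homozygous mutant regenerants to set seed while dCas9-only counterparts stay sterile. Confirm intact fusion protein in anthers.

2. Repeat the pollen run with a third sample made by pooling both parents' pollen. Its recombinants are all artifacts, and similar errors could account for half your current calls, leaving your population badly undersized.

3. Calculate r as the untransformed hybrid's recombinant fraction minus the pool's. Each F2 represents two meioses, so 10/(2r) plants yield ten recombinant chromosomes on average. Double that if only one reciprocal product is useful, and add a margin for chance and uncertainty in r.

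Even working fusions have a mixed record across labs. Reduce the planting only after your rebuilt line shows a background-corrected increase that persists in heterozygous progeny.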